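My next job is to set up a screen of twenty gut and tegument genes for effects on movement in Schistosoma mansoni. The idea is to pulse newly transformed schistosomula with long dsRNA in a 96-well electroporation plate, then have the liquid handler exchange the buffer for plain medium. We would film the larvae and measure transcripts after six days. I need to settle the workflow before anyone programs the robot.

That buffer exchange is a wash, even though a robot does it. Strong knockdown relies on dsRNA staying with the larvae. With pulsing and washing, I should expect almost nothing for gut genes and about a halving for tegument genes, so the screen could fill up with false negatives. Soaking by itself takes both classes down by better than three quarters. Whether or not the worms are eating the stuff, the thing to do is keep it in the wells.

So the simpler workflow is to dispense unpulsed larvae into Basch Medium 169 with 5% serum and 30 µg/ml dsRNA, and leave them for six days. Any feed must contain dsRNA too.

People get different results in different labs, and our plate instrument deserves a fair try. I'll take a couple of targets from each tissue through both workflows, using two batches and an irrelevant dsRNA for each workflow, and run qPCR on day six. Provided the soak knocks them down adequately and at least as far, I'll have the robot programmed just to dispense.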